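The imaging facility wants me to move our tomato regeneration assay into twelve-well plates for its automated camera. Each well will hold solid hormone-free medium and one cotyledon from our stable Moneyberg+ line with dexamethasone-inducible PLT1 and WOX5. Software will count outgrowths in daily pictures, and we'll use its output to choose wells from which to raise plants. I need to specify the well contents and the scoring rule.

Counts of round outgrowths run highest under the treatment that gives no plants. With 10 µM dexamethasone all through the medium, this material fills up with globular structures that arrest. A well exposes the explant just as a dish does, so the software would confidently send me to dead ends. Nor does one explant per well offer any protection, since each would still sit on inducer.

I'll have to induce locally with alginate beads, accepting fewer embryos in return for ones that mature. That benefit is known in this cultivar, even though its explanation isn't settled.

The wells will contain no dexamethasone. I'll cast 10 µl beads from sterile 1.6% alginate in 1% calcium chloride, condition them in liquid medium for more than an hour, and transfer them to medium with 10 µM dexamethasone. Two hours of loading and one bead per adaxial surface are just my starting settings. Some wells will get solvent-only beads.

The software mustn't mistake a bead for an embryo, either. I'll have it flag cotyledonary shapes from about four weeks, confirm them by eye, and grow those on.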